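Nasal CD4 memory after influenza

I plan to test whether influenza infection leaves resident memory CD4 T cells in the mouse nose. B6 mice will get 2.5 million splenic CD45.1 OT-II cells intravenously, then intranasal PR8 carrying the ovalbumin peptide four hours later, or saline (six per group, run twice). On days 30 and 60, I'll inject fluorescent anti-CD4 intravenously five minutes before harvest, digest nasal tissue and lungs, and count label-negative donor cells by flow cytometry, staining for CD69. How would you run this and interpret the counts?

Precursor number deserves the first estimate. If roughly 10% of the transferred cells engraft, about 250,000 will be available, against perhaps tens to hundreds of natural precursors for one epitope. This excess can alter expansion and differentiation, so donor counts will not represent natural abundance. To create nasal residence artificially, however, it would have to bypass the need for activation, homing and local retention. Naive cells seldom settle in nonlymphoid tissue, and competition for antigen tends to reduce memory formation per cell. The saline group tests seeding without infection, so a wholly artificial population is unlikely.

The intravenous label must also work within its window. Mouse blood recirculates several times a minute, so five minutes is ample to label vascular cells while largely sparing tissue cells. The injected antibody can block later CD4 staining, which is avoided by using noncompeting clones such as RM4-4 and RM4-5. Blood should be almost completely labelled, and tissues should be rinsed promptly.

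Nasal-associated lymphoid tissue poses a further risk because its recirculating cells are also protected from the label. Even a small fragment could rival a sparse mucosal population, so it should be removed with the palate before digestion.

The experiment can run as planned with a sublethal inoculum that reaches both nose and lung, identical digestion across groups, and counting beads. The readout should be live, CD45.1-positive, CD4-positive, intravenous-label-negative cells per organ, together with their CD44 and CD69 expression. The likeliest result is a clear nasal and lung population after infection, largely CD69-positive and declining but still detectable at day 60, with very few cells after saline. This would support infection-induced nasal CD4 memory with a resident phenotype. Proof that the cells do not recirculate would require parabiosis or comparable migration experiments, and estimating natural numbers would require a smaller transfer or endogenous tetramer staining.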